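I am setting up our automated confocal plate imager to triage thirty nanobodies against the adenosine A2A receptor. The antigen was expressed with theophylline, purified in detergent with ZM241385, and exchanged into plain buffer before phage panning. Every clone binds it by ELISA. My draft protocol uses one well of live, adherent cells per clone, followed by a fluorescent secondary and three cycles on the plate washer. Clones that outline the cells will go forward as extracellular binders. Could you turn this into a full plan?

Give each clone several ligand conditions. A nanobody can contact both the receptor and a bound drug, so a useful extracellular clone may leave your single well dark. This can happen even when the antigen was supposedly empty. The evidence is limited, and your plates will show whether it applies to A2A.

1. Assign every clone wells with vehicle, ZM241385, theophylline, an agonist such as NECA, and two further antagonists differing in size and substituents. If space runs out, retain vehicle and ZM241385. Use that exact compound, since one altered group can eliminate binding.
2. Pretreat for 30 minutes at 4°C, starting at 10 µM. Calculate occupancy as L/(L + Kd), with L the concentration after dilution, and aim for about 99%. Theophylline is weak and needs far more.
3. Add an equal volume of 500 nM nanobody and leave for one hour.
4. Put the matching ligand in the washes, secondary, and imaging medium, typically at 5 µM and higher for weak ligands. A washer filled with plain buffer could strip away the signal, so use separate reservoirs or wash by hand.
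5. Use a separate surface tag to identify expressing cells, and measure nanobody fluorescence at their edges. Image receptor-negative cells with each ligand. Begin with a cutoff of fivefold over background in any condition, and check that it suits your imager.
6. Score hits as ligand-independent, ligand-blocked, or ligand-dependent. Leave the rest unassigned and image them on permeabilized cells, because no drug will expose a cytoplasmic epitope on intact ones.
7. Titrate dependent hits with and without their partner drug, and advance confirmed ones as candidate allosteric modulators. For an antagonist partner, run its dose response against fixed agonist with and without nanobody. Measure radioligand dissociation as well, especially for tight binders, since release can slow without an obvious signaling change.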